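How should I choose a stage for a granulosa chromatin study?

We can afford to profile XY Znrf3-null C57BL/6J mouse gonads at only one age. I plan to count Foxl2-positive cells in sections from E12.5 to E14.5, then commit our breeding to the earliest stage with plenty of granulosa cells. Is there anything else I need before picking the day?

A quick count could send you to a stage with fewer granulosa cells than you think, because these mutants have many extra supporting-like cells with raised Foxl2. Run Foxl2/Pax8/Sox9 RNAscope on a few mutants and matched controls per stage. Make sure weak Pax8 shows above negative-control background, then count the Foxl2-positive cells carrying even a little. Call the counts marker-defined, as Pax8 separates these types imperfectly. If the same day wins with and without those cells, book it. Otherwise, try co-staining the whole series and compare the two groups separately before committing.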